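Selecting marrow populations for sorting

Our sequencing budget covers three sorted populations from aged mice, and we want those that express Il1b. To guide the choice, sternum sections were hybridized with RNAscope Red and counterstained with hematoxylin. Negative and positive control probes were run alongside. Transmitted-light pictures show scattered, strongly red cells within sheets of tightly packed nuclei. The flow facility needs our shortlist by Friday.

Do not exclude any population until you have examined these slides in fluorescence. Small marrow cells have so little cytoplasm that their dark nuclei can conceal red dots, and a shortlist drawn from the present pictures would favor the most conspicuous cells.

1. Capture each field in brightfield, because you need its morphology to find and classify cells.
2. Switch to a TRITC/Cy3 filter without moving the stage. This step matters most, since the red precipitate is itself fluorescent. An ordinary widefield microscope will do.
3. Expose for faint dots, and add a shorter exposure if bright cells saturate. Photograph the negative-probe section at identical settings so that backgrounds are comparable.
4. Inspect the green channel. Erythrocytes and bone glow on their own, so signal that is diffuse or appears in both colors is suspect.
5. Overlay the pair, drawing boundaries from brightfield and counting dots from fluorescence. Leave dots on shared borders unassigned, because either neighbor could own them.
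6. Fix intensity, size and dots-per-cell thresholds so that fewer than 1% of negative-control cells qualify. Record "not detected" only for cells below threshold in fluorescence, and only when the positive probe confirms preserved RNA.
7. Score the same cells both ways. For each class, calculate missed fraction = cells positive only in fluorescence / all cells positive in fluorescence. You need your own estimate because support for masking is qualitative and limited to one transcript.
8. Shift the thresholds modestly and check that the shortlist holds, since the threshold and overlay rules are unvalidated precautions.
9. File paired images with controls, listing percent positive and signal strength separately. The brightest population may be one source among several, and enzymatic amplification makes intensity approximate.
10. Confirm candidate lineages with markers before defining gates, because appearance alone cannot name most marrow cells.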